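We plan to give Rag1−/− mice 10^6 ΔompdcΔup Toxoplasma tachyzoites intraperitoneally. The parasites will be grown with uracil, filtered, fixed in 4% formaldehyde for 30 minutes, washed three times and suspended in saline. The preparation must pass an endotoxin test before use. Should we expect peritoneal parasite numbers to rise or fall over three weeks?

Best answer: Endotoxin is the usual worry with an injected preparation, but your release test covers that.

An auxotroph in an immunodeficient host does give me pause, because a metabolic block can leave enough capacity for slow growth. Live ΔompdcΔup starts dividing at only about 1 µM uracil. At your dose it multiplies in Rag1−/− mice without reverting, probably on host uracil, and kills them within three weeks. That is why a live stock needs its rescue threshold compared with that of a tolerated strain such as cps1-1.

Rescue requires a living cell, though, and your formaldehyde step kills the parasites. No amount of uracil can restart them. Expect numbers to fall as phagocytes remove the material, and keep your three-week schedule without adding a uracil titration.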